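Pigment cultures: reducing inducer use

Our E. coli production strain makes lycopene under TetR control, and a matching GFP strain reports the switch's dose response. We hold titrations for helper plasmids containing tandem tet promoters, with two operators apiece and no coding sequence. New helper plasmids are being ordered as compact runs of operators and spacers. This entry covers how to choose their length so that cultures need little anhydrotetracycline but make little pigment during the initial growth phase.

Expect to need fewer operators than the old plasmids carried. Bare operators sequester TetR more strongly than operators in intact promoters, so copying the old count risks premature pigment production. Promoters can initiate transcription without a gene, and this may hinder repressor binding, though the explanation is unconfirmed.

1. Order several lengths, including the old operator count and some well below it. There is no established conversion factor, and the bacterial evidence covers only one strain and backbone, so the difference must be measured here.
2. Separate operators with varied 10–30 bp spacers, exclude sigma factor binding elements and add a downstream terminator. This limits repetition, avoids recreating promoters and stops stray transcripts.
3. Work out repeats × operators per repeat × plasmid copy number for every construct. Matching sites per cell lets you distinguish architecture from dosage. At about ten plasmids per cell, a few hundred operators per plasmid can flatten the response, depending on TetR abundance.
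4. Titrate old and new plasmids together in the GFP strain, including zero inducer and extra low doses. The new midpoints may lie below the customary range. Include the empty backbone, which can itself affect output and growth.
5. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), with inducer concentration I, leak αk, amplitude k, midpoint K and steepness n. Omit K for nearly flat curves, where it is poorly defined.
6. Graph K, leak and fold induction against sites, using one line per architecture. A shared line would hide the lower K, higher leak and smaller fold induction expected from bare sites. The counts that give equal effects provide your relative potency.
7. Take the shortest array that saves enough inducer, and check uninduced pigment in the production strain, because greater sensitivity comes with leak.
8. Digest the plasmid after passaging and measure single-cell GFP. Repeats can be lost even in recA-deficient cells, and sequestering TetR usually increases variation.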